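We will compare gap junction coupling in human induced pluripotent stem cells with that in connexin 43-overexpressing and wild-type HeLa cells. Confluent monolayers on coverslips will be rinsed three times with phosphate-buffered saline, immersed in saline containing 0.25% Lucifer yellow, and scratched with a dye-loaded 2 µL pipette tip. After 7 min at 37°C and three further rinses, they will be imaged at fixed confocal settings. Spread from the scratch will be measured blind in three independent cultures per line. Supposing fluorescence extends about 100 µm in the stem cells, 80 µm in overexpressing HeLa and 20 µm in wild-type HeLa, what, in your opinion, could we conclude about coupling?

Let's start with the saline. If it lacks calcium and magnesium, it can open connexin hemichannels and loosen the cadherin contacts that stem cells depend on. Dye could then enter directly, particularly in our two connexin-rich lines. But the whole coverslip sits in dye, so that uptake should produce widespread or patchy fluorescence. To explain our result, it would have to stop about 100 µm from the scratch, which is unlikely. We can keep both ions in the rinses and check a distant field.

Next come the tip and the glass. Stem cells form a cohesive sheet that can lift when scratched, loading cells beyond the cut. Wild-type HeLa suggests direct loading reaches about one cell row, although stem cells could tear differently. Damage would need to extend several rows to mimic coupling, and we would probably see a peeled edge. Rhodamine dextran would mark those wounded cells.

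The dye itself is about 5 mM, too little to disturb osmolarity much, and it crosses intact membranes poorly. Seven warm minutes allow junctional spread with little endocytosis, and the final rinses remove outside dye. Transfer continues afterwards, so we should image after a consistent delay. Finally, cell size and height affect how far detectable dye travels, easily enough to account for 100 versus 80 µm, but hardly a fivefold difference.

We can conclude that the stem cells are well coupled, broadly comparable to overexpressing HeLa and far above wild-type HeLa. We cannot rank the top two or attribute stem cell coupling specifically to connexin 43.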